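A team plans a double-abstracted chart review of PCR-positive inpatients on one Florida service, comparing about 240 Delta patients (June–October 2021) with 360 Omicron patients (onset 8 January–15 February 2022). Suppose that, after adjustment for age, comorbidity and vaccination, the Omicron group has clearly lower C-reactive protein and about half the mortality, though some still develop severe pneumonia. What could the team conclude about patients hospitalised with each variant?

The variant label comes from the calendar, so some lingering Delta infections could enter the Omicron group. By 8 January 2022, however, Omicron accounted for the overwhelming majority of Florida infections, and selection by onset excludes long-staying December cases. A rough contamination of a few percent would slightly shrink the difference and could not create it. Explaining all the severe pneumonia this way is also implausible unless those cases are very few.

The PCR test has a second effect, because it enrols people admitted for unrelated reasons who happen to be infected. These were more common during Omicron, and double abstraction would not remove them. If incidental cases had negligible mortality, a rise from an illustrative 10% to 30% would lower overall mortality by about 22%. Halving it would require about 55%. This could plausibly explain part of the gap, which matters for claims about virulence, although those patients still belong in a description of infected inpatients.

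Treatment can also alter the marker, since steroids and tocilizumab suppress C-reactive protein. Both were used in both waves, and admission values would largely precede them, so they are unlikely to explain the contrast.

The team could conclude that, on this service, patients hospitalised during Omicron had less systemic inflammation and about half the adjusted mortality of those hospitalised during Delta, while remaining capable of developing severe pneumonia. That finding concerns hospitalised patients with variant inferred by date. It does not show that Omicron is intrinsically half as lethal, since reasons for admission and immunity from earlier infection also differed.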